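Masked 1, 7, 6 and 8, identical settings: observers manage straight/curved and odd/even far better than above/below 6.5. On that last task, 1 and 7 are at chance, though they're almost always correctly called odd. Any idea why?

Your mask may be hiding the thin 1 and 7 better than 6 and 8, even at identical settings. Observers can then answer "odd" or "straight" whenever they see nothing and usually be right, but that's no help with magnitude, where 1 and 7 need different responses.

Odd/even is also the same split as straight/curved, so someone who sees only "a straight stroke" would give your pattern too. Either way, this doesn't yet show that parity is available before magnitude.

To separate these, run a present/absent block at the same settings, with half the trials blank, and calculate d′ for each digit. If 1 and 7 are harder to detect, adjust their contrast or stroke width until all four are similar, then repeat the tasks. If detection is already similar, try four-way identification, where shape alone predicts confusions mostly between 1 and 7, and between 6 and 8. If people identify the digits well, look instead at the magnitude instructions and key mapping, using unmasked trials.

For the next version, try 3, 4, 7 and 8 with a boundary of 5.5, in a font with an angular 4. Each parity class and each magnitude class then contains one straight and one curved digit. Any set of four still allows shortcuts, and 3 and 8 are easily confused, so for a claim about number processing I'd use 1 to 9 without 5, compared against 5, in several fonts. Test a range of mask delays, and check both detection and accuracy digit by digit.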